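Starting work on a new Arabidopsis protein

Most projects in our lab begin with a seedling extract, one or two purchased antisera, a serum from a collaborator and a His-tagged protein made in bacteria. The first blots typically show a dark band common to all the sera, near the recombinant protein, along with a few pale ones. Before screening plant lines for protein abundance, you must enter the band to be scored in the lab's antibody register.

1. List every plausible band. Darkness reflects abundance, so a pale, lower band may be your protein.

2. Map each immunogen, and obtain a serum against a separate region. Overlapping sera can all bind the same wrong protein.

3. Express tagged and untagged versions in protoplasts beside an empty-vector control, and probe with your sera. Use the untagged position, because even a small tag can shift a protein up to the level of an off-target.

4. Harvest the organ with the most transcript, so weak sera can detect the target.

5. Above all, compare equally loaded mutant and parental extracts with every serum, checking each listed band. Measure the transcript yourself, because insertion lines can be leaky.

6. Lacking a clean mutant, test a related species that diverges within one immunogen. Expect that serum to miss the band while a conserved-region serum finds it. Enrich scarce proteins first so that absence means something.

7. Register a band only if it follows depletion, reacts with sera to separate regions and runs with the untagged product. Otherwise enter its size as unassigned, since later users will rely on your entry.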